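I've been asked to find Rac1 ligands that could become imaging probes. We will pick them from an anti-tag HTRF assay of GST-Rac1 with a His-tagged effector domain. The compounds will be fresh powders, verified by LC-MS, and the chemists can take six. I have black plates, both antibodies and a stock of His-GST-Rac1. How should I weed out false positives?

Degraded library material is the usual worry, but verified fresh powders take care of that. What bothers me is that the handiest control is made from the very protein I want ligands for. Whenever a control retains the target, it may respond to true binding as well as to faulty detection.

His-GST-Rac1 could therefore dim with a good probe candidate, perhaps because a ligand changes how GST-linked molecules associate, though that is unproven. If I filtered on it, I could withhold from the chemists exactly what they asked for.

A fall in that signal without effector won't establish an artefact, then, and I'll hold such hits until I have tag-only data. I'll titrate His-GST-Rac1 to the primary assay's signal and set up His-GST at the same concentration, with the same antibodies and buffer. Each hit gets a dose response in all three. Those inhibiting His-GST near their primary potency go out. Those leaving it flat go to SPR against Rac1 without GST, and I'll choose the six from those that bind.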